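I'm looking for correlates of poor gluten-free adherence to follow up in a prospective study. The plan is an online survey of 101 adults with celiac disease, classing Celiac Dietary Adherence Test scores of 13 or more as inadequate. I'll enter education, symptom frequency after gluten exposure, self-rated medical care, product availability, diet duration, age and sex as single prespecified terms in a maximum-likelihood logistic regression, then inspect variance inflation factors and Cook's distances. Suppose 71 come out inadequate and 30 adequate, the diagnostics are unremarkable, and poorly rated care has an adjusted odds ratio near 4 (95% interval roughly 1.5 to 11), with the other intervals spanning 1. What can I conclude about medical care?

My first thought is that the smaller outcome group limits this model. Thirty adequate adherers across seven terms gives about four per predictor, and maximum likelihood tends to push odds ratios away from 1 in samples like that. Could this have produced the finding?

An odds ratio of 4 is about 1.39 on the log scale, and the interval implies a standard error near 0.5. With prespecified terms, unremarkable diagnostics and no enormous interval suggesting separation, I'd roughly expect inflation of 10 to 20% in the coefficient. Removing that leaves an odds ratio of about 3 to 3.5, with a lower limit probably still above 1. The bias would have to account for around a third of the coefficient or more to erase the finding, which seems unlikely. A Firth fit would be an easy sensitivity check, and I'd expect it to tell the same story.

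I also wonder about what the two self-reports capture. The adherence test includes energy and headaches, and people who feel unwell may rate their care harshly. Adjusting for symptoms after exposure only partly addresses that. It could contribute to the association, but the care rating isn't itself part of the adherence score, and the aim is only to find correlates worth following up. So it affects how I'd design the next study without disqualifying this lead.

I'd conclude that poorly rated medical care is associated with inadequate adherence, as classified by this test, after adjustment for the other six variables, and that it merits prospective follow-up. I'd report about fourfold odds, with the interval of 1.5 to 11, noting that the estimate is imprecise and may be somewhat high. That doesn't mean fourfold risk or show that poor care causes lapses, and the other predictors haven't been ruled out. In the follow-up, I'd measure care at baseline and assess later adherence independently of symptoms.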